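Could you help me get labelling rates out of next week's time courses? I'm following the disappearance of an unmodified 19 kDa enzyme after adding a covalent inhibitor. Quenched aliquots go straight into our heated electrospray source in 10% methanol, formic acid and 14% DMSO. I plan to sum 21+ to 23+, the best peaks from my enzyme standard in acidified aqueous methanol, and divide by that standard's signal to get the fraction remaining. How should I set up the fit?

Fix the reference before fitting. Your DMSO could pull even acid-unfolded enzyme down two or three charges, despite its reputation for supercharging, and signal leaving your windows would masquerade as labelling. This varies among labs, so test it by recording a full spectrum of inhibitor-free enzyme in the identical 14% DMSO mixture at your final settings. Use its three strongest adjacent states, probably around 19+, at m/z = M/z + 1.007. Divide each time point by that matched control, at equal enzyme concentration, then fit fraction remaining to exp(−kt), provided inhibitor is in excess.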